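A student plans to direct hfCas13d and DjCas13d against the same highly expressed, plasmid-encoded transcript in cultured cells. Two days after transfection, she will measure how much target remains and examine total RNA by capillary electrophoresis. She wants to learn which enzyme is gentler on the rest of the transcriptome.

Question 1. If both samples show crisp 18S and 28S peaks, what can she conclude?

She can conclude only that the rRNA is intact. Such a tie is typical, even though DjCas13d acting on an abundant target misregulates hundreds of genes and hfCas13d affects many fewer.

Question 2. What should she measure to tell them apart?

She should measure the decline in a fluorescent protein that is not being targeted, such as mCherry. Using equal plasmid amounts, she includes it with each enzyme under both targeting and non-targeting guides. At 48 hours, she calculates each enzyme's percentage decline from its own control. Both may show one, but the steeper decline identifies the more disruptive enzyme. This shortcut is established only for overexpressed targets, so an endogenous one would call for sequencing from the outset.

Question 3. How should she reach her verdict?

Assuming both remove enough target, she should select the enzyme with the shallower decline. She should call it clean only if triplicate RNA-seq against its non-targeting control, at some 25 million reads per sample, bears that out.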